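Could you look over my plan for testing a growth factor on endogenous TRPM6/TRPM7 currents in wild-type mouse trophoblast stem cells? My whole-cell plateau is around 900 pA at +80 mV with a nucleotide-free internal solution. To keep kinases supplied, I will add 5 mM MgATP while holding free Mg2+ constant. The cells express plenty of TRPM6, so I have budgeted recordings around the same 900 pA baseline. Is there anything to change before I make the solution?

Expect nearer 280 pA. MgATP insensitivity was reported for overexpressed heteromers, but native TRPM6 only raises the IC50 from about 1.5 to 3.2 mM. Matching free Mg2+ does not prevent this inhibition.

Plan with I = I0/(1 + ([MgATP]/3.2)^1.8), using mM, where I0 is your 900 pA. About 30% remains at 5 mM, compared with 70–90% at 1–2 mM. Start in that lower range and confirm signalling with a positive control. Alternate nucleotide-free and candidate pipettes in a pilot, then calculate cell numbers from the final solution's amplitude and variance.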